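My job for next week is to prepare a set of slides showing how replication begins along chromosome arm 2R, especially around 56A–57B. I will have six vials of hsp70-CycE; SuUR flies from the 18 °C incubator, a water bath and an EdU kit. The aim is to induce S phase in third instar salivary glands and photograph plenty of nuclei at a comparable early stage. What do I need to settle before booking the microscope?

The bath temperature matters most. My habit would be 37 °C, but in this stock that makes nuclei trickle into S phase, and I would wait perhaps two or three hours for them all. I would be photographing a jumble of stages. Uneven recovery from a transcription block might be why, though that is unproven. At 35 °C the whole gland is replicating by 90 minutes, and induced early patterns in 56A–57B match natural ones.

I also need a quiet background, so I will pick larvae on the verge of pupating. They get 30 minutes in the bath and then recover on the bench. Half get dissected 70 minutes after coming out, and half at 90. Glands go into 4 µM EdU for eight minutes and straight into fixative.

Unshocked larvae of the same stage will show me the background labeling. Since some stage differences will remain, I will classify each nucleus by pattern as well as counting positives. I am setting the bath to 35 °C.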